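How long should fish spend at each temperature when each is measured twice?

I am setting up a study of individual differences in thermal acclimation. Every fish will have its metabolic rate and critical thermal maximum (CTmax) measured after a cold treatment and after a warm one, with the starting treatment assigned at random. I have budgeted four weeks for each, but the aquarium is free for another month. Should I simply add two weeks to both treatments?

Spend the extra month on the cold period that follows warmth. After four weeks of cooling, previously warm-acclimated and tested fish can still have lower metabolism and roughly 1°C of extra CTmax. Earlier cold does not appear to shift warm readings. Randomizing therefore leaves about half the bias in your mean and adds artificial differences among individuals.

Allow six to eight weeks for that leg, and measure metabolism before CTmax. This duration is an educated starting point based on one killifish species, so test successive batches of spare fish with the same history until values level off.

Fit `trait ~ temperature * order + log(mass) + sex + (1 | fish)`, using log metabolic rate and adding tanks if replicated. Get a confidence interval for the order contrast at each temperature. If the groups differ only when cold, use first-period data for the average response. Compare individuals within their order group.

Since individuals are your priority, it would be simpler still to start everyone cold, keeping constant-temperature controls to detect drift and retesting effects.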